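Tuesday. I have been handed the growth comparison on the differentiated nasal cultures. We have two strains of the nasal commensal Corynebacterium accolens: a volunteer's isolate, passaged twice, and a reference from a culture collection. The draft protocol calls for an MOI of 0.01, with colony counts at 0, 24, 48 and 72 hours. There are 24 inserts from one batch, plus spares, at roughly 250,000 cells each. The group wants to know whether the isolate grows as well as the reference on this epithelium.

A passaged isolate, a reference with another history and a single MOI make me ask whether one dose is enough. With viruses, it might not be. Passaged virus stocks can carry defective interfering particles that a titer misses, and these hinder intact virus when both enter the same cell. That can happen at 0.01, so I would run 0.001, 0.01 and 0.1, rely mainly on the lowest, and distrust a deficit that appeared only higher up.

These are bacteria, though. They divide on the epithelial surface using their own machinery, and there are no defective viral genomes competing inside a coinfected cell. Here MOI simply sets the starting population. That reason for a dose series does not apply, and I will keep the drafted design.

1. I will grow both strains in the same medium to the same growth phase, so that neither starts with a longer lag because of handling.
2. I will count cells on a spare insert. At 250,000 cells, an MOI of 0.01 means 2,500 colony-forming units per insert.
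3. I will move the cultures to antibiotic-free medium well beforehand and keep an uninoculated spare to check for contamination.
4. I will disperse clumps, inoculate twelve inserts per strain in equal small volumes, and plate both inocula to confirm what went in.
5. At each time, I will harvest three whole inserts per strain, so that attached bacteria are counted too. This species needs lipid, so the counting agar will contain Tween 80.
6. I will analyze log counts by strain, time and their interaction. Each insert is harvested once, so there are no repeated measurements to model.

If the isolate increases more slowly from a matching start, I will report that it grows less well under these conditions, with a confidence interval for the difference.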